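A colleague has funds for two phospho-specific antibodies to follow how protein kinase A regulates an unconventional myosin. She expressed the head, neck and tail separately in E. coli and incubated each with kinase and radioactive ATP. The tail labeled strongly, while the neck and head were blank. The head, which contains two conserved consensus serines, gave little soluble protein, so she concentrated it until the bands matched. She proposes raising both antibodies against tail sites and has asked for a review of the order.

Most people would start with the tail too, but the order should wait until the head has been retested. A domain that folds poorly in bacteria can show no labeling even when a shorter piece of it is an efficient substrate. Matching the bands does not establish folding. How often this happens is unknown, so check directly.

Around each head serine, make a fragment of about 200 residues and one of about 120 nested inside it. Cut into the domain, preferably in loops, and keep residues on both sides of the site. Record solubility, then assay alongside kinase-dead, tag-only and no-substrate controls. Compare background-subtracted signal per mole. Keep the head if any piece labels reproducibly and depends on active kinase, and set it aside provisionally only if short, soluble pieces fail too.

Truncation can expose buried residues, so confirm each site by alanine substitution and seek it in native myosin. Then choose antigens from the conserved sites of all positive regions. The tail's brightness is no reason to rank a head site lower.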